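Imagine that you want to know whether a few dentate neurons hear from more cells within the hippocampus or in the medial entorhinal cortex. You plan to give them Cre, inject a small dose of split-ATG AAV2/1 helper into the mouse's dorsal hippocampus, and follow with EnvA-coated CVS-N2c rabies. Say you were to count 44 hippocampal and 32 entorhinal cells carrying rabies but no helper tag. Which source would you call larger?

Those cells get labelled in two ways. Some receive rabies from starters. Others, up to about 20 near the injection, light up even without Cre and show no clear tag. The medial entorhinal cortex has no such background, so only one side of your ratio is inflated.

Run a few no-Cre mice with identical lots, doses and survival time. Subtract their highest local count from the hippocampal figure alone. If that is 18, you have 26 against 32. This stress test doesn't establish the true ratio, but you cannot claim that hippocampal inputs dominate.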